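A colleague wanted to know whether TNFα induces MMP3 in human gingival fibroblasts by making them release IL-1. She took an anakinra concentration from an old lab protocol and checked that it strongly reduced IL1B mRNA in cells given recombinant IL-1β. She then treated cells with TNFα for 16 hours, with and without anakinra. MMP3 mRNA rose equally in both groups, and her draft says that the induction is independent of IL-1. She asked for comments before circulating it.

The draft may be dismissing a mediator that MMP3 needs. Genes served by one receptor can saturate at very different ligand doses, so the signaling that escapes anakinra could keep MMP3 at its maximum even while IL1B falls tenfold.

The control that matters is blockade of MMP3 itself. She should dilute IL-1β until MMP3 at 16 hours returns to baseline, going below 1 pg/ml if necessary, and measure both transcripts throughout. Next she should take an IL-1β dose that fully induces MMP3 and covers what the fibroblasts might make, and raise anakinra until MMP3 is near baseline without toxicity. At that concentration she can compare vehicle, TNFα and IL-1β, each with and without anakinra. IL-1 knockdown, with protein measured in lysate and medium, provides a cross-check.

If anakinra then stops IL-1β from inducing MMP3 but leaves the TNFα response intact, independence from the IL-1 receptor is supported under these conditions. For now, the draft should say that anakinra did not reduce induction, that adequate blockade was not shown, and that IL-1 may still contribute.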